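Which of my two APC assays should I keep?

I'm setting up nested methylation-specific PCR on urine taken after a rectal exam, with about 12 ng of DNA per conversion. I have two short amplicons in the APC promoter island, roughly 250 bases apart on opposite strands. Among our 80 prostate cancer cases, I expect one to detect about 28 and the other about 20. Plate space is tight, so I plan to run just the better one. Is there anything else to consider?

You could be giving up about nine cases. Even when a tumor is methylated across the island, your assays need different molecules, because urinary DNA is broken up and converted strands are separate templates. With so few tumor copies, one target often reaches the tube without the other. Nesting cannot amplify what is missing, and the rectal exam does not prevent dropout.

Work out the independent expectation first: U = a + b − ab/N = 28 + 20 − 560/80 = 41. Then allow for shared shedding with M + k(U − M), where M is the better count and k is about 0.7. That predicts 37 cases. Do the same arithmetic for your controls, because you will probably collect extra false positives too.

That k is only loosely established, and some pairs really are redundant. Try both assays on real urine, count the patients positive by either (C), and estimate k = (C − M)/(U − M), with a patient bootstrap for uncertainty. If the gain is worth the lost specificity, keep both, score APC once using the stronger signal, and revisit any panel cutoff.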